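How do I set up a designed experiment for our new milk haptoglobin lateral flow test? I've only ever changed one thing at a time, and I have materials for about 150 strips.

I'd run a two-level factorial with four factors, testing all 16 high and low combinations. This reveals interactions that changing one thing at a time misses.

Assuming a sandwich format, reasonable starting ranges are:

- Test line antibody at 0.5 and 1.5 mg/mL.
- Conjugate at 0.5 and 2 times your current amount.
- Tween 20 in the running buffer at 0.1 and 0.5%.
- Milk diluted to 5 and 15%.

If one monoclonal both captures and detects, swap Tween for antibody loading on the gold (0.5 and 2 times the minimum stabilising amount, checking for aggregation). Excess detector may cover the sites needed for capture. This varies between assays, so first check conjugate at OD 0.5 to 8, at fixed volume with blanks.

Spend the strips in three stages:

- Use 20 to check that the extreme combinations flow and that high-haptoglobin milk doesn't cause a hook effect.
- Use 80 for the 16 combinations plus four midpoint runs, each in duplicate with low-haptoglobin milk and milk at your cutoff.
- Keep 50 for any range finding and to compare the best settings with your current recipe on individual cows' milk.

Aliquot both milk pools beforehand, keep material lots and read time fixed, and randomise the order. Measure lines with a reader or fixed-lighting photos in ImageJ.

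Average the duplicates, then fit main effects and two-factor interactions in JMP, Minitab or R. Aim for the largest gap between the two milks with low background. If the midpoints beat the prediction, the optimum may lie inside your ranges, so try intermediate settings before confirming.

If preparing 16 combinations is impractical, drop one factor and run eight.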